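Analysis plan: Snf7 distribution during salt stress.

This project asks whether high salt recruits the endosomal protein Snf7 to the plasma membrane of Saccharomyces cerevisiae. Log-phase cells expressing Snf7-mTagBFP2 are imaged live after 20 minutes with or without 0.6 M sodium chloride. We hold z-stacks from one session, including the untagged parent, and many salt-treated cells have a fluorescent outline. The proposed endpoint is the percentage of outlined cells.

We will require confirmation with a GFP fusion, across independent experiments, before concluding that Snf7 is recruited. In budding yeast, mTagBFP2 can add surface fluorescence to internal proteins, and it does so intermittently. One treated and control pair can thus mimic a salt response. The untagged parent cannot reveal this, because it tests only for autofluorescence.

The GFP strain will match the existing strain in promoter, linker, tagged end and copy number. Both will be imaged together, with and without salt, on three or more days. We will divide outlined cells by cells scored and report each day separately, since pooling could conceal an effect confined to one session.

Recruitment will be accepted only if salt consistently increases outlines with GFP as well. Outlines restricted to mTagBFP2 will be classed as a probable artifact, and the existing stacks will support no trafficking claim until then.

How often the blue tag misbehaves is unknown, and its behavior under stress is untested. We will therefore let the comparison decide whether these outlines are real.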